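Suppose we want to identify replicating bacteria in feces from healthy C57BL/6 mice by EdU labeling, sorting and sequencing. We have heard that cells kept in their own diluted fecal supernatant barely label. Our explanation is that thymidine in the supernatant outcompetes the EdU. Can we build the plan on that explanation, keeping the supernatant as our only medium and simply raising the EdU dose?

A cell becomes positive only if it both copies DNA and incorporates enough EdU while doing so. Hence, after background subtraction, labeled fraction = replicating fraction × probability that a replicating cell labels detectably.

In supernatant alone, this product is essentially zero, which does not reveal which factor is small. Your plan assumes that it is the second, and that thymidine is responsible. That is possible, but the supernatant might instead contain inhibitors or fail to support replication, in which case extra EdU need not help.

Mixing supernatant 1:1 with reduced BHI containing hemin brings the product close to its value in pure broth, whichever explanation holds.

The second factor also differs among taxa, and some grow without labeling, so absence cannot prove that replication stopped. Finally, positives are drawn from the incubated community, which makes that community the denominator for enrichment.

Leave the thymidine assumption out of the design. Incubate anaerobically in the 1:1 mixture with 20 µM EdU for three hours at 37°C, alongside no-EdU controls.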